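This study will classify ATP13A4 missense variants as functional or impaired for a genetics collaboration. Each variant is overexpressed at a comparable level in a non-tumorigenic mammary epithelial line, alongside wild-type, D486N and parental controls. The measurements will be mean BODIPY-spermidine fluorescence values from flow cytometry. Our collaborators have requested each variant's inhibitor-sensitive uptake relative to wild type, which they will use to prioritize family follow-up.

The designated inhibitor will be methylglyoxal bis(guanylhydrazone) (MGBG), an uptake competitor, given at 10 µM for 30 minutes before two hours with 1 µM probe. Benzyl viologen will not define activity. Although effective against native uptake in certain lines, it can leave ATP13A4 overexpressers as bright as vehicle controls. Even wild type would then appear inactive, and every variant ratio would have a denominator near zero.

From background-corrected means, we will calculate V as a construct's vehicle signal minus the vehicle signal of catalytically dead D486N, and T as the same difference under MGBG. Inhibitor-sensitive uptake will be V − T, reported relative to wild type, and fractional blockade will be 1 − T/V.

Classification will rest on V relative to wild type, because MGBG is nonspecific and may block incompletely. A variant with high V will never be called inactive merely for resisting a drug.

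Since this inhibitor choice has support from only one overexpression background, we will first check both compounds, with viability measurements, in our control lines.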